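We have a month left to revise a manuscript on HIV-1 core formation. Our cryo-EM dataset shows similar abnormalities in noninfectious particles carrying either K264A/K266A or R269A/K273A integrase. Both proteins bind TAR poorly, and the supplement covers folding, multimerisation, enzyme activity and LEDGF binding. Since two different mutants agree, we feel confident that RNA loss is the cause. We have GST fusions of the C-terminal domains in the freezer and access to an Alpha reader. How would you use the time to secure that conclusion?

Measure binding to INI1/SMARCB1 alongside TAR before anything else. Both pairs of substitutions lie on a surface that this host protein also needs, and each impairs the two interactions about equally. Your mutants may therefore agree because they share a second defect, which nothing in your supplement would expose.

Make His-SUMO-tagged INI1 spanning residues 183–304, as stopping at 265 gives poor binding. Use wild-type titrations to find concentrations below saturation, then run your fusions against INI1 and biotinylated TAR together. Hold NaCl near 100 mM, because 500 mM suppresses RNA binding while sparing INI1. Add W235F as the positive control for both partners and W235E as the negative. Express each result as (mutant − background)/(wild type − background).

Next, use the wild-type domain to compete TAR with INI1 and INI1 with TAR, fitting four-parameter curves. Look for comparable IC50 values and little effect from an unrelated stem-loop. Low nanomolar values are plausible, but they reflect your conditions and should not be quoted as affinities. Competition also does not prove structural mimicry, an idea that rests on docking and charge comparisons.

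Follow with full-length pull-downs or co-immunoprecipitation. Give K264A/K266A priority, since its INI1 defect is supported only for the isolated domain, whereas R269A/K273A has been confirmed in cells. Afterwards, blot equal amounts of stored particles for INI1. W235E or R228A samples, if available, provide a reference for lost incorporation.

Keep your RNA claim only for a mutant that loses TAR binding yet binds INI1 much like wild type and W235F, allowing for replicate variation. I expect neither to qualify, and none of the tested substitutions offers a replacement. An INI1 knockout would impair particle production, so it would not resolve this either.

Your cryo-EM remains useful. Unless you have independent evidence for RNA, write that normal cores require a surface shared by RNA and INI1, and leave room for other partners such as SAP18.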